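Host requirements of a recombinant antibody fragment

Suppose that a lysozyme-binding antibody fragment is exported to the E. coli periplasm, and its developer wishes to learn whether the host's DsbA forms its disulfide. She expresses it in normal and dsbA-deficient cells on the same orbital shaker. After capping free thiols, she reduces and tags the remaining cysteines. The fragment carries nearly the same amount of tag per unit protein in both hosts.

Similar labeling does not exclude a role for DsbA. In well-aerated cells, a slower background reaction, probably air oxidation, can complete a disulfide long before harvest. To expose the enzyme's contribution, express the fragment in both hosts in brim-full, tightly closed screw-cap tubes, beside a shaken pair. Compare tag per unit protein between hosts within each condition. A repeatable excess of at least 1.5-fold in the normal host suggests dependence under that condition. Recombinant proteins may behave differently from native ones, so confirm that the tubes worked by checking that mutant OmpA becomes markedly more reduced.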